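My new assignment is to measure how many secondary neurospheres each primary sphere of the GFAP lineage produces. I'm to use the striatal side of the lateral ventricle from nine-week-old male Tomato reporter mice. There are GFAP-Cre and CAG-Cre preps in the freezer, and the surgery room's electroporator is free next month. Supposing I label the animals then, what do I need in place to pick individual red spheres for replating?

Above all I need red primary spheres, and neither plasmid will supply them. Electroporation of this wall in young adult males essentially misses the cells that found spheres. I'd have plenty of dark spheres and some temporary red clumps no bigger than 5-10 cells. Replating doesn't rescue those, so I could wrongly conclude that the GFAP lineage doesn't self-renew.

CAG is tempting because it's broadly active, but the delivery route is selecting the cells. I need Cre already in the genome.

That means crossing hGFAP-CreERT2 to Rosa26-stop-Tomato. I'll give two tamoxifen gavages in 9:1 corn oil:ethanol at our approved dose, since the 750 mg/kg that is known to work is unusually high. After seven days I'll dissociate the wall into 20 ng/ml EGF, then feed weekly with EGF and 2% B27. At two weeks I'll log small clusters separately and passage full-sized red spheres individually.

Labeling will extend throughout the niche, which suits a question that never required ventricular contact. I'll skip the surgery booking and request breeders today.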